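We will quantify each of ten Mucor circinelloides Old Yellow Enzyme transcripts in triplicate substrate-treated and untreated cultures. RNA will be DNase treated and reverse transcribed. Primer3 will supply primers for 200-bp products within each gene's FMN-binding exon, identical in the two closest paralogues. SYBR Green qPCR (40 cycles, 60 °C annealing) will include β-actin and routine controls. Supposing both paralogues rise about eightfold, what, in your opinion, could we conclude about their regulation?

SYBR Green reports the accumulation of double-stranded product, so the identity of the transcript being measured rests entirely on the primers. Here they lie within an exon that is identical in the two closest paralogues. Any pair designed there for one gene will match the other perfectly and yield the same 200-bp product. Both assays will therefore measure the combined transcripts, even if Primer3 suggests different pairs for each. Raising the annealing temperature cannot discriminate between them, and a single melt peak, a clean gel or even product sequencing would look reassuring without separating them.

This effect is large enough to change the interpretation completely. If the genes start at equal abundance, a fifteenfold rise in one with no change in the other gives an eightfold rise in both assays. The same reading would follow if both rose eightfold, or if one rose eightfold while the other stayed silent. Agreement between the two assays is built into the design.

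Genomic DNA is a lesser concern. It would amplify from primers within one exon, but DNase treatment and a clean no-reverse-transcriptase control would make it too small to matter. Likewise, β-actin would have to fall by about three cycles' worth to create the whole effect, which should be evident at equal RNA input.

The supportable conclusion is that the pair's combined transcript level rises about eightfold with substrate, so at least one is induced. The data would not show that both respond or that they are co-regulated. To resolve them, place primers in divergent coding sequence or untranslated regions, with gene-specific bases at the 3′ ends, and test each pair against cloned templates of both genes. The other eight assays should also be checked against the whole family. If the differences are too sparse for selective priming, amplify a region containing them and count each version by sequencing.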